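To a worm geneticist, germ cells that don't stain for the meiotic protein HIM-3 have presumably not entered meiosis. In animals lacking the RNA regulators GLD-1 and GLS-1, that presumption fails. Nuclear shape and other markers show entry, although HIM-3 is undetectable. The reason is unknown, but the pattern is widespread: a perturbation can change an indicator without a matching change in the process indicated.

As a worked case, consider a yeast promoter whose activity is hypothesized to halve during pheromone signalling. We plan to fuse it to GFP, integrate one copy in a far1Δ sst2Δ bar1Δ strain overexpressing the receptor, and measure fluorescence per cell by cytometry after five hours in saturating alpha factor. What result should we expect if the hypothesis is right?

GFP stands to transcription as HIM-3 stands to meiotic entry, and pheromone, like the loss of those regulators, affects much of the cell. The comparison suggests no shared mechanism, only that the indicator may move independently. In such yeast it does: reporter per cell rises about three- to fourfold, whatever the promoter and despite the absence of Far1. The effects multiply, so a promoter-specific halving would appear as a rise of 1.5- to twofold. Repression would be read as induction, and a slowly degraded GFP would mask it further.

Testing dose or Ste12 dependence cannot expose the error, since the general boost shares both with true induction. Instead, treat matched PGK1 and TDH3 reporters alongside, subtract autofluorescence, and normalize to side scatter, checking that these controls return to about one. Cross-check by dividing the raw fold changes. A twofold rise against a fourfold control gives 0.5, indicating repression that should then be confirmed by measuring mRNA.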